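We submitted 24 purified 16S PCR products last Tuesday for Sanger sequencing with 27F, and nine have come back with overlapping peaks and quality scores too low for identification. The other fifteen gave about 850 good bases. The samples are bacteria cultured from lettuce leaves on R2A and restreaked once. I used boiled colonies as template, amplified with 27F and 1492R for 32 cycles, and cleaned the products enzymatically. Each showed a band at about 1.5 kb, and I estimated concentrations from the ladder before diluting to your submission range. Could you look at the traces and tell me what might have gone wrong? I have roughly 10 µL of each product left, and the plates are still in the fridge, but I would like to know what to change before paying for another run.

The likeliest cause is mixed cultures, since one restreak often fails to separate leaf bacteria, especially mucoid or spreading ones. I don't have the traces in this conversation, but you can distinguish the main possibilities by opening the .ab1 files in Chromas or SnapGene Viewer and seeing where the overlap starts.

Strong peaks that overlap early, sometimes with cleaner conserved stretches, suggest two organisms. Both would give a 1.5 kb band, so the gel would look normal. Restreak well separated colonies twice on R2A, allowing five to seven days at about 25°C for slow companions to appear, then amplify from one colony. Resequencing the existing product won't fix a mixture.

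A clean read that abruptly becomes double, often within the first 200 bases, suggests that one strain's 16S copies differ by a small insertion or deletion. Restreaking won't help here. Sequence the leftover product with 1492R or 907R, which should read cleanly until it reaches a length difference from the other side.

Weak, noisy signal throughout points to too little template, so compare raw intensities with your fifteen good reads. Measure by Qubit, because absorbance is unreliable after enzymatic cleanup. Strong overlap from the very first bases can also mean that leftover 1492R is priming a second read, in which case repeat the cleanup with fresh enzyme or beads.

I would inspect the nine plates under a dissecting microscope and restreak them today, taking each colony type separately, and freeze the remaining products. Then submit two or three corrected samples with one previously successful product before paying for all nine. If a pure isolate reads badly in both directions, clone the product or use nanopore amplicon sequencing.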